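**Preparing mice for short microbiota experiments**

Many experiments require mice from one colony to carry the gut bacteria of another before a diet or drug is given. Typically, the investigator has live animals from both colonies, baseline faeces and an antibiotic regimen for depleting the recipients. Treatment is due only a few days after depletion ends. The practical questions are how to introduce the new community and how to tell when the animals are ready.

Most people first try gavage, because its dose is controlled. Yet faecal and caecal inocula both take about a week to establish, whereas co-housing makes Jackson recipients resemble Taconic donors in roughly a day.

Supply ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, followed by one day without drugs. Place each female with one untreated, age-matched female donor in a fresh cage with autoclaved supplies. Treatment may begin on day three. Maintain pairs for two weeks, as the effect of earlier separation is unknown.

Judge success by sequencing after one day, three days and then weekly, alongside untreated mice from each colony and antibiotics-only controls. Recipients should acquire donor-specific variants and retain few native ones. Total bacterial load cannot establish this, since it returns spontaneously.

These timings apply to young adult C57BL/6 females and need local confirmation. Run a four-week pilot for each transfer direction, because gavage that succeeds one way can fail in reverse. Whether co-housing avoids such failures remains untested.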